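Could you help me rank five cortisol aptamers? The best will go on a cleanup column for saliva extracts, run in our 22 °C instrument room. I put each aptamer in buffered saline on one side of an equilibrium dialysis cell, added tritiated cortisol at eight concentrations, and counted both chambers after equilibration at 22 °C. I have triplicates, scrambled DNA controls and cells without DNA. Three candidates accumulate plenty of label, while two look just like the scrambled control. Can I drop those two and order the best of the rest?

Yes, drop those two and rank the other three by an ordinary binding fit at 22 °C.

A flat result deserves more suspicion when a sensor reports an aptamer's change of shape, as an aptamer gel on a transistor does. Temperature can apparently alter how much the strand refolds on binding, so that signal can vanish or reverse while binding continues. Such sensors need comparison at several controlled temperatures. You, however, counted the labeled cortisol on each side of a membrane. A bound molecule adds to the count whether or not the DNA moved to capture it, and you measured at the temperature your column will use.

Work through the data as follows.

1. Confirm that the cells without DNA have matching concentrations in both chambers, which shows that dialysis reached equilibrium. Check total recovery too, because steroids can stick to plastic and membranes.
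2. Subtract counter background and convert counts to concentrations using the specific activity and the volume counted.
3. Take the buffer chamber's concentration as free cortisol, c. Subtract it from the DNA chamber's concentration to obtain bound cortisol.
4. Subtract any binding by scrambled DNA at the same free concentration, leaving specific binding, B.
5. Fit B = Bmax·c/(KD + c) for each candidate, where Bmax is the binding capacity and KD is the dissociation constant. Extend the concentration range if a curve does not approach a plateau.
6. Prefer the lowest KD with a reasonable capacity for the DNA loaded. Treat candidates as tied if their differences fall within replicate uncertainty.
7. Couple the winner to a small batch of resin and check capture and elution with a spiked extract, since attachment can weaken an aptamer.

The two flat candidates have no useful binding over your tested range under your working conditions. A temperature series would add nothing to this decision.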